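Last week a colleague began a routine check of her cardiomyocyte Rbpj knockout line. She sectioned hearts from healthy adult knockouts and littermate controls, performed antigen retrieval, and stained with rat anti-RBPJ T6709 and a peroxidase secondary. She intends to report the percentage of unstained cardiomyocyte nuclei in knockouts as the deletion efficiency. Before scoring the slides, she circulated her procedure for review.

An unstained nucleus can still contain RBPJ, because T6709 staining in tissue corresponds to Notch activation. Healthy adult myocardium has little of that activity and is nearly blank with this clone. Her count could therefore suggest almost complete deletion even if Cre had done nothing. More antibody or stronger amplification is unlikely to help.

She should cut fresh sections and use a total-RBPJ antibody such as D10A4, the Cell Signaling rabbit monoclonal. After pH 9 heat retrieval and blocking in 5% BSA, she can apply it at 1:300 overnight at 4°C, followed by secondary for an hour at room temperature. With fluorescent detection, mouse anti-α-actinin, wheat germ agglutinin and DAPI will help identify cardiomyocyte nuclei.

Once control nuclei and knockout non-myocytes stain clearly, she should report loss as 1 − (knockout positive fraction ÷ control positive fraction), counting cardiomyocytes only.

Findings differ from lab to lab, and the molecular explanation is unsettled. She should keep her original control slides and compare them with the new ones to check the effect in her own material.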